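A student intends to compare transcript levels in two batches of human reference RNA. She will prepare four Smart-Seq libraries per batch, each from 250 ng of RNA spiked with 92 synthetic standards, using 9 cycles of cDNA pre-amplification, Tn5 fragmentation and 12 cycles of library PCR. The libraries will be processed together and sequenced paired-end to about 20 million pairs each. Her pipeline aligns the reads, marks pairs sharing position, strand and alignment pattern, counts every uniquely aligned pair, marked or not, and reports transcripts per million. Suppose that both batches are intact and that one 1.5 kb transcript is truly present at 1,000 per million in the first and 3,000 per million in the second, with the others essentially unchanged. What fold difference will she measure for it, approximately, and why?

The main question is whether counting the marked pairs lets PCR copies distort the ratio. To do so, amplification would have to favour this transcript differently in the two batches. Its sequence and length are the same in both, and the libraries are processed together, so any efficiency bias should largely cancel. With 250 ng of input, a transcript at this abundance starts from millions of molecules, and nine pre-amplification cycles followed by twelve library cycles should add little random distortion.

Removing duplicates would be more likely to introduce bias. Assuming a roughly average transcript length, 20 million pairs gives on the order of 20,000 pairs for this transcript in the first batch and 60,000 in the second. These come from only 1.5 kb of sequence, and Tn5 prefers certain insertion sites, so independent molecules will sometimes yield identical fragment ends. Such coincidences become more frequent as abundance rises. Without molecular identifiers, the pipeline cannot tell them from PCR copies, and discarding them would remove proportionally more real signal from the second batch, pulling the ratio below three. Keeping them avoids that compression.

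Normalisation could also matter, since transcripts per million is a relative measure. Here, though, the increase is only 2,000 per million, or 0.2% of the total, and the other transcripts are essentially unchanged. Equal additions of the standards will likewise have little effect on the ratio. Both batches are intact, so there is no reason to expect different recovery of the transcript during oligo-dT priming.

She should measure about a threefold higher level in the second batch, a log2 difference of about 1.6. The individual values may depart from 1,000 and 3,000 because of transcript-specific capture and amplification, but that factor is shared between batches, and counting every uniquely aligned pair keeps the signal proportional to abundance.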